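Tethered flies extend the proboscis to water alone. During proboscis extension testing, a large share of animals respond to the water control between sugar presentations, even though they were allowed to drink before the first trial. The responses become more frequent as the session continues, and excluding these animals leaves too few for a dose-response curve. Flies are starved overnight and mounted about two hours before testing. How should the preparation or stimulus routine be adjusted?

The flies are most likely becoming thirsty again on the mount, since the responses build up despite an initial drink. Starve them on wet tissue or 1% agar, and keep mounted flies in a humid box whenever they are not being tested. Shorten recovery to about an hour, use LED lighting away from drafts, and work in batches small enough to finish in 15 to 20 minutes. Most importantly, offer water before every sugar presentation and let each fly drink until it stops responding.

The next possibility is sugar left on the legs or labellum, which turns the water control into a sugar stimulus and worsens through an ascending series. Rinse the stimulated part after each trial, and use separate, frequently replaced applicators for rinsing and for the control. Sugar can also briefly sensitize a hungry fly to water, so keep touches to a second or two, prevent sugar ingestion, and leave at least a minute between trials, or two after high concentrations.

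To tell these apart, run about ten flies through a mock session on your current routine with only water touches and no drinking. If responses still climb, it is thirst. If they appear only in flies given sugar, improvement with rinsing points to carryover, while improvement with waiting points to sensitization.

Set the exclusion rule in advance: let a water responder drink, retest it, and drop it only if it keeps responding after two or three rounds. Finish with 500 mM sucrose to confirm that the flies can still extend. If losses remain high, shorten starvation by a few hours and give each fly just two or three concentrations, building the curve across groups and reporting the water response rate alongside it.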